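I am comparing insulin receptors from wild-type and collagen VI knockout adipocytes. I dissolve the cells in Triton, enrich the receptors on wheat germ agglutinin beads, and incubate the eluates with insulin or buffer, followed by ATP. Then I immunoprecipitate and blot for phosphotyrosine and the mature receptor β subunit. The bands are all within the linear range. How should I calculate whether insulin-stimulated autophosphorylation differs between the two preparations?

Use the ordinary phospho/total ratio. That ratio can mislead when ligand is added to intact cells, because losing a matrix protein may change the share of receptors exposed at the surface. You added insulin after solubilization, so it could reach receptors from every compartment, and no surface correction applies.

Divide phosphotyrosine by the β subunit signal in each lane and subtract the matching buffer value. Express knockout relative to wild type within each independent preparation, then average those values and report their spread as a comparison of autophosphorylation in vitro.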